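Feeding a digestive enzyme to beetle larvae that lack it is meant to show how much its catalysis helps them survive. Yet boiled enzyme, or an unrelated protein, also rescues some larvae, probably because it is easily reached food. Comparison with the carrier liquid alone overstates the catalytic benefit.

Electrical resistance across cultured gut cells is meant to report how tightly they are sealed. Live yeast raise it for hours even while the seals loosen, possibly because settled yeast obstruct the current themselves. In both cases, adding something changes the reading by a route other than the one being tested.

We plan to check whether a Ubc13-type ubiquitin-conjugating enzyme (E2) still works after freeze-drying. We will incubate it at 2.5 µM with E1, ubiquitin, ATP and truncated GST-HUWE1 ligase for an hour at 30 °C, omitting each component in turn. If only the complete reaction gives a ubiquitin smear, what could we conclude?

Each omission removes a whole substance, so anything its presence does will be credited to its function.

| Addition | Function credited | Other possible contribution |
|---|---|---|
| Enzyme | Digestion | Food |
| Yeast | Tightening seals | Obstruction |
| E2 | Carrying ubiquitin | Noncatalytic help to the ligase |

We could conclude only that the smear requires the E2 preparation. A ruined batch might pass, because truncated GST-HUWE1 can make a smear with an unchargeable E2 variant while the no-E2 lane stays clean. The evidence is thin and the mechanism unknown.

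Test charging directly, without ligase or the E2's variant partner. Incubate 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP with magnesium for up to ten minutes at room temperature. Look on a nonreducing gel for a band 8.5 kDa higher that reduction removes. Infer transfer only if this thioester forms and an equal amount of folded, catalytic cysteine-to-alanine mutant gives no smear. Before rejecting a batch, run ligase assays with and without the partner, looking for monoubiquitination and free chains.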